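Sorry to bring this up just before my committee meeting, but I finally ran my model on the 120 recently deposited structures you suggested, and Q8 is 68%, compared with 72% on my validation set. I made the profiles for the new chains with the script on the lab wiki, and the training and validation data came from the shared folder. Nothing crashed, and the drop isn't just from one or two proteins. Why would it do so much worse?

My first suspect is that the wiki script makes profiles differently from those in the shared folder. To test this, regenerate profiles for about 30 validation chains with that script and rescore them with the same weights and labels. If their accuracy falls, you have a mismatch. If it holds, move to the other causes.

1. The profiles may differ in database, iteration count, E-value, scaling or column order. Find the shared folder's recipe and rebuild the 120 to match. If it's lost, regenerate everything with one script and retrain.

2. The labels may differ. DSSP versions assign pi helices differently, and version 4 adds a polyproline state. Relabel a few validation structures as you did the new ones, and match the version and mapping if they disagree.

3. Validation may be optimistic because you tuned on it or it contains training homologs. Rescore without chains above 25% identity to the training set.

4. The new proteins may simply be harder, with fewer homologs or poorer resolution. Compare chains of similar alignment depth and resolution. If the gap closes, 68% is a fair result.

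For the committee, show both numbers with confidence intervals bootstrapped over chains, and say which checks are pending. A four-point drop on independent data is quite presentable.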